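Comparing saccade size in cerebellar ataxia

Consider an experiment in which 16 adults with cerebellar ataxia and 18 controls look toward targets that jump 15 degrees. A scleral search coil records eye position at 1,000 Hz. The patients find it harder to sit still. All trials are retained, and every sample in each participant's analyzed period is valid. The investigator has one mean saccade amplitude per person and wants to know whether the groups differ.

Saccades last only tens of milliseconds, so a short break in a recording can remove much or all of one. When one group has more breaks, as can happen with restless patients and slow video trackers, its saccades may look smaller than they are. Under those conditions, an exclusion threshold is insufficient, and the analyst should also report a model with each person's percentage of invalid samples as a continuous covariate.

In this experiment, however, that percentage is zero for everyone. The patients' difficulty in sitting still produced no gaps, so gaps cannot have shortened their saccades. A covariate with the same value for every participant would also have no estimable slope.

The ordinary analysis is therefore appropriate. Fit `amplitude ~ group + age + sex`, inspect the residuals, and report the group coefficient in degrees with its confidence interval. No random intercept is required, because each person contributes a single mean. State in the methods that the analyzed records were complete, and interpret the coefficient as the estimated difference in saccade size.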